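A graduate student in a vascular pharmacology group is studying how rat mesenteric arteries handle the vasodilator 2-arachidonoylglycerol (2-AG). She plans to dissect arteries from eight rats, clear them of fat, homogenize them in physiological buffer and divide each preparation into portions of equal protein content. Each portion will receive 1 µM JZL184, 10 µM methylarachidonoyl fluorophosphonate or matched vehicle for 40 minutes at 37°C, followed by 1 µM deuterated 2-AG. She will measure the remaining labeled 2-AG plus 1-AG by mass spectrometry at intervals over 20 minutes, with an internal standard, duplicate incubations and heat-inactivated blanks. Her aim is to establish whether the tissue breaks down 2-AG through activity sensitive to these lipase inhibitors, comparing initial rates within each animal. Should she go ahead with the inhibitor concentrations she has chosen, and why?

The concentrations have to be judged against her claim, which is only that the tissue breaks down 2-AG through activity sensitive to these compounds. She needs enough inhibitor to reveal that activity, and she does not need to assign it to one enzyme.

Consider first whether JZL184 could be too weak. It is less potent against rat monoacylglycerol lipase than against the mouse or human enzyme, which might make 1 µM look marginal. However, it inactivates the enzyme covalently, so inhibition builds with time, and 40 minutes at 37°C before substrate arrives should give substantial block. Clearing the fat also removes much of the lipid that could soak up the drug. Methylarachidonoyl fluorophosphonate at 10 µM raises the opposite question, because it should inactivate many serine hydrolases. That breadth suits her purpose, since it can reveal breakdown that JZL184 spares. The gap between the two effects would not identify a second enzyme, but she is not proposing that it would.

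Next, consider whether labeled substrate could vanish at different rates for some other reason. The portions come from the same homogenate, contain equal protein and receive the same solvent and warm preincubation, so tissue variation and enzyme decay should affect them alike. Inhibitors may let the tissue's own 2-AG accumulate, but the mass spectrometer distinguishes it from the deuterated form. It could compete for enzyme, though only as a consequence of inhibition that had already occurred.

In buffer, 2-AG also rearranges spontaneously to 1-AG, which would look like breakdown if she measured 2-AG alone. Summing the isomers removes that problem. Heat-inactivated blanks account for chemical loss and sticking to tubes, while the internal standard corrects for extraction. Oxygenases could consume some substrate, but that route should largely persist under all three treatments and so is unlikely to mimic an inhibitor effect. Finally, sampling at intervals lets her take rates from the early part of each curve, and eight paired preparations should expose a sizable effect.

We can be fairly confident that the design will answer the question she has asked, with the broader inhibitor expected to slow breakdown at least as much as JZL184. She should go ahead with both concentrations as planned.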